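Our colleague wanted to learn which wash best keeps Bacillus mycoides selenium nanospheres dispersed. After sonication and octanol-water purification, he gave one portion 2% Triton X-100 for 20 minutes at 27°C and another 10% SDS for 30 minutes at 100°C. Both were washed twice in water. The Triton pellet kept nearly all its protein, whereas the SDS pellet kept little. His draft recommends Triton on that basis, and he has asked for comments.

The protein result is believable, but it does not establish dispersion. Triton can leave more cap in place and still produce heavier aggregation than boiling SDS. Which molecules leave probably matters more than how many, and protein alone says little about a cap rich in lipid.

The essential addition is a direct test of aggregation. He should divide three independent batches among both treatments and an untreated control, keeping the washes identical. Diameter, polydispersity and zeta potential should be read in water in triplicate. Several electron micrographs per sample are also needed, as clusters and single spheres can coexist.

Composition belongs in its own table. Alongside protein, he should measure carbohydrate directly on the particles against selenium-matched standards, and assay lipid extracted with 2:1 chloroform:methanol. Using amounts per dry milligram, the share lost is 1 − treated/untreated.

I would expect larger diameters after Triton, although reports from different groups are mixed and he must confirm this himself. SDS needs equal scrutiny, since even one strain can show either steady size or progressive growth as its cap is removed.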